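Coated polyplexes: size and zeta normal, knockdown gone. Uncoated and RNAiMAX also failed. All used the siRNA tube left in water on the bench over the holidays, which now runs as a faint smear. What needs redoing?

The knockdown experiments need redoing with fresh siRNA. A faint smear, plus failure even with RNAiMAX, points to degraded stock, most likely from nuclease contamination while it sat at room temperature. Normal size and zeta don't contradict that, because the polymer can still form particles with RNA fragments. Nothing here counts against your coating.

Discard the tube and any dilutions or particles made from it, then work in this order:

- Resuspend fresh siRNA at 20 to 100 µM in nuclease-free water or siRNA buffer, or thaw an untouched aliquot. Use newly opened water and buffers, since the old ones could be the source.
- Run about 100 to 200 ng on a 15 to 20% native polyacrylamide gel and look for one sharp duplex band. A260 alone won't tell you, because fragments still absorb.
- Test it with RNAiMAX at 10 nM, alongside non-targeting and untreated controls, and measure mRNA at 24 to 48 hours. A validated sequence should usually give at least 70% knockdown.
- Once that works, remake coated and uncoated polyplexes at your usual N/P ratio and dose. Run three independent transfections, each including RNAiMAX and matched non-targeting particles.

Also repeat any loading, gel retardation, release or nuclease protection assays that used the tube after the holidays, and record size and zeta on the new batches so that your characterisation matches the particles you tested. Results from before the holidays stand, as does uptake work with a separate labelled stock. You don't need to reoptimise the formulation.

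If intact siRNA also fails with RNAiMAX, try a validated positive control siRNA. If that works, check your target sequence and assay, and if it doesn't, try fresh cells and transfection reagent. If only the polyplexes fail, make a fresh polymer solution first.

Store the new stock in single-use aliquots at −20 or −80 °C, and keep one aside as a gel reference.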